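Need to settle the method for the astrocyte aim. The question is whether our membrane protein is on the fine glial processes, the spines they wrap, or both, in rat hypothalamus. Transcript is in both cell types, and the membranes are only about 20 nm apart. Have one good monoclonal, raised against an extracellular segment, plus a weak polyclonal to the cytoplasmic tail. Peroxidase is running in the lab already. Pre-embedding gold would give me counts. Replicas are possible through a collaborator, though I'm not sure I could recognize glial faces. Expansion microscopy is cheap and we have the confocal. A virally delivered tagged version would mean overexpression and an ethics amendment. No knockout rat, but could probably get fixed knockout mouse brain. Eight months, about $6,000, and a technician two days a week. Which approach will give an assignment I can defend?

Use pre-embedding peroxidase EM with the tail polyclonal. Its product stays inside the expressing cell, whereas the monoclonal will probably label a shared cleft narrower than gold's positional error.

1. Spend two months validating on matched wild-type and knockout mouse, checking that the epitope is conserved. Try 4% paraformaldehyde with 0.1% glutaraldehyde, freeze-thaw permeabilization, 48 to 72 hours in primary and ABC detection, adding tyramide if needed. Include the monoclonal, since a nominally extracellular antibody can occasionally label the cytoplasmic side in fixed tissue. Don't count on that, but use it if its product is intracellular, matches the polyclonal's and disappears in the knockout.

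2. Score about 100 wrapped spines in each of three or four rats, using serial sections near the tissue surface. Weak labeling makes negative profiles inconclusive.

3. Add silver-enhanced nanogold with the same antibody if the signal supports counts.

If the polyclonal fails, take the monoclonal to your collaborator for paired replicas, checking both faces for label and identifying glia by GLAST or aquaporin-4 on the P-face. Skip standard expansion, which lacks the resolution, and the virus.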